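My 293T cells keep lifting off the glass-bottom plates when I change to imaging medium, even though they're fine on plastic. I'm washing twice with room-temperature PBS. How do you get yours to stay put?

Coat the glass with poly-D-lysine and drop the PBS washes. 293T cells grip bare glass poorly, and cool PBS without calcium and magnesium loosens them further.

For the next plate:

1. Cover the glass with 0.1 mg/mL poly-D-lysine for an hour at room temperature. Rinse three times with sterile water, since free polymer is toxic, and let it dry in the hood.
2. Seed 36 to 48 hours ahead, aiming for 50 to 70% confluence at imaging. Confluent 293T cells tend to peel off as a sheet.
3. Warm the imaging medium to 37 °C and exchange directly. If you must rinse, do it once with warm imaging medium or HBSS containing calcium and magnesium.
4. Use a hand pipette instead of the vacuum, leave a thin layer over the cells, and add medium slowly down the wall, a few wells at a time.
5. Keep the usual serum concentration if your experiment allows, and give the cells 30 minutes in the incubator before imaging.

If some still lift, look at a spare well before and after each step. A bare patch where the liquid lands means the pipetting is too forceful, while peeling sheets suggest overcrowding. Cells that are already rounded before the change point to the coating or, if you transfect, to reagent toxicity. In that case, use less reagent, or transfect on plastic and replate onto coated glass the next day. Gradual rounding afterward suggests the medium, so check that its buffer suits your CO2 supply.

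If poly-D-lysine is not enough, try fibronectin at 10 µg/mL for an hour at 37 °C. It costs more, but usually spreads the cells better, which also helps when imaging the cytoplasm.

You can often avoid the change altogether by seeding in phenol red-free DMEM or FluoroBrite with serum and glutamine, then imaging in that under 5% CO2. Any treatments can go in as a small volume of warm 10× stock.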